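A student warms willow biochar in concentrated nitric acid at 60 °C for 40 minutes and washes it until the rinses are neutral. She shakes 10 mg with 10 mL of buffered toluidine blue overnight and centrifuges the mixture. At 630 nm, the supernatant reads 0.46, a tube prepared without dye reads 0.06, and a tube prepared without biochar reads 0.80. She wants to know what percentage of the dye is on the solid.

**1. Why is it too early to answer 50%?**

That answer assumes the remaining dye has its original spectrum. Even well-washed biochar can leak fragments after nitric acid treatment, and they seem to bind dye and red-shift it by around 35 nm. For a Gaussian band 80–100 nm wide at half height, this alone would cut the reading by about a third. Subtracting 0.06 removes only the fragments' own absorbance.

**2. What should she measure next?**

She should scan the liquids from all three tubes, in replicate, and look for brown color in the dye-free one. After subtracting that spectrum from the test spectrum, she should compare peak position and shape with the dye-only control. The mechanism is inferred from limited evidence, so her own spectra must decide.

**3. What can she then report?**

If the dye's spectral behavior is unchanged, she reports 100 × (C0 − Cf)/C0 from the control and residual concentrations. If the band has shifted, she reports the leaching and shift and states that this assay cannot quantify adsorption. A percentage then needs another validated method, such as extracting dye from the solid.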